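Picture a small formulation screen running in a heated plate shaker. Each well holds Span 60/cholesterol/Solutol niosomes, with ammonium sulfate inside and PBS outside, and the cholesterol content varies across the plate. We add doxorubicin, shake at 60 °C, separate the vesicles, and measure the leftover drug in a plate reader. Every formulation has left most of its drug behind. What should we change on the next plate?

Most people would heat longer or shake harder. But agitation adds nothing, and heat apparently empties the gradient that draws drug in. Unlike rigid liposomes, these vesicles admit doxorubicin at room temperature, so switch the heater off. Exchange fresh vesicles into 0.1 M Tris, pH 9.0, add drug, and allow about an hour in darkness. Expect around twice the entrapment PBS gives, probably because more drug is uncharged. Some uptake happens without any gradient, so give a few wells Tris inside and out. The evidence is slim, so confirm it against a heated plate.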